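A protein chemist naturally assumes that a protein stays flexible until the crosslinker goes in. But put two cysteines close enough to be linked, and the protein may behave as locked beforehand, probably because they form their own disulfide. The crosslinker then seems ineffective. Whenever a sample can treat itself, leaving out the reagent doesn't give you an untreated sample.

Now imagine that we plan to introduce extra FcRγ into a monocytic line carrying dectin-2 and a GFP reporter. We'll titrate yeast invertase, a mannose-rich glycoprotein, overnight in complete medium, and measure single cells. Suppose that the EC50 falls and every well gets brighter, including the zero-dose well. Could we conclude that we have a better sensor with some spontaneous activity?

Invertase is our crosslinker, the thing we knowingly add. What is our disulfide? Look at the cell surface. It bears high-mannose glycans, right beside a receptor that binds them. Extra adaptor probably lifts that weak recognition into view, so calling the glow spontaneous would credit too little to ligand binding.

The chemist can reduce a bond, whereas we have to compete for a site. Grow the cells for about 48 hours in 25 mM mannose, alongside galactose at the same concentration and plain medium, then read after a 16-hour mock stimulation. You wait because GFP disappears slowly. If only mannose lowers the signal, and dectin-1 still works, say "likely self-recognition".

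And is the sensor better? Our analogy can't tell you. In this system, extra adaptor can increase noise without spreading the mean responses further apart, so brighter cells transmit less information. Take ten doses from zero to saturation, and compare channel capacity before and after sensitization.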